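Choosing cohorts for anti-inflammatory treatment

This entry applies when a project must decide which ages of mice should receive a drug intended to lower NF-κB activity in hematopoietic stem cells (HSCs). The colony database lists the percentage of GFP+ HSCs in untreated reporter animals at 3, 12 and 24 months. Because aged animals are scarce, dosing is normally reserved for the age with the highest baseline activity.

1. Rank ages by endogenous activity in fresh cells. Assay phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, and Il6 mRNA, surface IL-6R and TLR4 in HSCs. Ranking by GFP could exclude the most active cohort, because weak signaling may not register and strongly activated cells may differentiate away.
2. Tabulate GFP separately for HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). An HSC shortfall unique to old mice suggests selective exit.
3. Incubate paired LSK aliquots for eight hours with and without LPS (200 ng/ml) plus Pam3CSK4 (1 µg/ml). Poor induction points to silencing or impaired signaling.
4. Seed 500 GFP+ and 500 GFP− HSCs separately in methylcellulose, then replate 5,000 cells after twelve days. Calculate 1 − (GFP+ secondary colonies / GFP− secondary colonies). A value that grows with age supports loss of activated HSCs.
5. Dose the cohort ranked highest in step 1, and judge the drug by those same assays, since retaining activated HSCs could raise the GFP percentage.

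The evidence for this reversal is limited to one reporter line, and its cause is unconfirmed. Compare steps 1 and 2 for each new line.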